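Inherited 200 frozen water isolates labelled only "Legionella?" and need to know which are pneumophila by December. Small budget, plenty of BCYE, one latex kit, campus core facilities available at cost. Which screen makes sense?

Use colony PCR with a published L. pneumophila-specific mip assay. It should cost only a few hundred in reagents and catches strains that latex misses.

Scrape each stock onto BCYE without thawing it, and incubate humidified at 36°C for three to five days, keeping blanks for ten. Work at containment level 2 in batches of about 40, and purify anything mixed. Suspend a colony in 100 µL of water, heat at 95°C for ten minutes, spin, and use 1 to 2 µL per reaction. Include positive and no-template controls, plus a universal 16S reaction so that a failed lysate isn't scored as negative. If 16S fails, dilute tenfold and repeat.

Get a MALDI-TOF quote first, though. If the core charges little, has Legionella in its library and accepts inactivated extracts, it is less work and will name many of the other isolates too.

Save the latex for serogrouping confirmed isolates, and don't discard anything on latex or cysteine results, even when they agree, since some latex-negative L. pneumophila also grow weakly without cysteine. Sequence mip or 16S for ambiguous ones and a handful of positives.

Make fresh glycerol stocks as you go. If a vial won't revive, PCR on a boiled scraping can still tell you whether it held pneumophila.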